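A hasty reader of electron micrographs might decide that certain antibodies break apart HIV's three-part envelope protein, since they appear only on lone subunits. More probably, neighbouring subunits cover their binding site in the closed assembly. A soluble version that opens more readily can show them bound to intact assemblies.

Cell biologists risk a similar misreading when they count surface proteins by attaching biotin to exposed lysines. Mouse TMC1 reaches the surface but labels weakly, probably because its lysines lie against the membrane or pair with nearby charges. In both cases, a site's surroundings seem to decide whether it is detected.

**Exercise**

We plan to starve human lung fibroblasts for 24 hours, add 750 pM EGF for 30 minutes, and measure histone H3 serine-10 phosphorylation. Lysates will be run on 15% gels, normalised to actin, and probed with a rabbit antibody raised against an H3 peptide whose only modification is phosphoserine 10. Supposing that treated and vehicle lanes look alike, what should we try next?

**Solution**

This plan also trusts one small site to report an amount. Molecules in which that site is obstructed go uncounted, however many there are.

Here the site is phosphoserine 10, and the obstructing neighbour is dimethylated lysine 9, which stops many H3S10ph antibodies from binding. Raising the dose or exposure could leave us still believing that EGF does nothing. Since this obstacle is covalently attached, opening the structure won't help. We need another probe.

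In starved fibroblasts, the detectable EGF response can fall entirely on dimethylated tails. Laboratories report mixed results, so test this in your cells. Obtain an antibody against the combined mark, H3K9me2S10ph. Spot 0.5 and 1 µg of unmodified, K9me2, S10ph and K9me2S10ph peptides on nitrocellulose, and require it to bind only the last. Then rerun the lysates on parallel blots with this antibody and the conventional one, reporting each mark's fold change separately.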